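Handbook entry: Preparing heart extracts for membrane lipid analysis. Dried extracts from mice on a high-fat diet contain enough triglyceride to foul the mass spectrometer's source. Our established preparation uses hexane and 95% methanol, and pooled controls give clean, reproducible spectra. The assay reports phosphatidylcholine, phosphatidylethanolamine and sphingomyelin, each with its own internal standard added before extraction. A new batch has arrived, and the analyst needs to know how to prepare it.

1. Read the target list first. Water in the methanol matters when ceramides are wanted, since 5% cuts their signal by more than half relative to dry methanol. This assay includes no ceramides, and all three targets, including sphingomyelin, favor methanol at that water content.
2. Add 2 mL of hexane and 1 mL of the usual 95% methanol, because this removes most triglyceride while retaining the targets.
3. Vortex and centrifuge to separate the layers cleanly.
4. Dry and reconstitute the lower layer for analysis as usual. Nothing needs adjusting.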